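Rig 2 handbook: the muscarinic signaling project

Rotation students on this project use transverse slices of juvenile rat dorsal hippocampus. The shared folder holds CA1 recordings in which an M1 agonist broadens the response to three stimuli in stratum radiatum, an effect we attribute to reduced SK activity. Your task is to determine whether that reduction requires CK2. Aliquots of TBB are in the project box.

1. Incubate slices for an hour in 10 μM TBB or vehicle, allowing equilibration.
2. Measure voltage-clamp tails (−50 to +10 mV, 100 ms, then back). Normalized EPSP decay can falsely suggest blockade, because TBB itself slows decay even without working SK channels.
3. Record baseline, agonist, then 100 nM apamin, which identifies the non-SK component.
4. Subtract that component and divide agonist by baseline. CK2 dependence predicts values nearer 1 in TBB than in vehicle.
5. Check TBB's own effect on raw decay, since other groups report mixed results.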